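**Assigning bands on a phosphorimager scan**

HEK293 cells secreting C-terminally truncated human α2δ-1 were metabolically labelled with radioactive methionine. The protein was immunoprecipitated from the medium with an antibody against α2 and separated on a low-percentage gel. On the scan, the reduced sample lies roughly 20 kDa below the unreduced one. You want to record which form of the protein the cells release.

**Action:** Leave the form unassigned for now. Mostly uncleaved soluble α2δ-1 also makes this downward shift, however the band is detected. Blot unlabelled material for δ, with and without DTT, on a gel that retains products around 25 kDa. Strong δ signal in the reduced main band indicates an uncut chain. Confirm by measuring purified protein by MALDI-TOF before and after reduction. Cleaved protein loses about 11 kDa plus glycans, while uncleaved protein keeps essentially the same mass. Should the answers conflict, reduce again with a denaturant present.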